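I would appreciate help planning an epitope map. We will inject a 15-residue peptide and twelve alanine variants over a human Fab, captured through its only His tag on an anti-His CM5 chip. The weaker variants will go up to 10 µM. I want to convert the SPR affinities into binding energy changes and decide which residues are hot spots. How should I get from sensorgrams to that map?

Concentrated small peptides over a singly His-captured Fab are what catch my eye. Under those conditions, some pairs give association curves that bend downward despite double referencing. Global 1:1 fitting cannot represent this, and its errors would enter your map. Starting with the top concentrations, remove any descending portion and fit y = Beq × (1 − exp(−kobs × t)). Take kon from the slope of kobs versus concentration, and koff from a separate dissociation fit. Calculate KD = koff/kon, then rank residues by ΔΔG = RT ln(KD of variant/KD of parent).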